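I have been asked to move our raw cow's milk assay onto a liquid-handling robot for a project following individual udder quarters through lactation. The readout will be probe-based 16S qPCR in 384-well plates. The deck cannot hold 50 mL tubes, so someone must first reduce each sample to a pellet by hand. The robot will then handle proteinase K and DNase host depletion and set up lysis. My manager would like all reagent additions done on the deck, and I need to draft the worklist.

One addition has to stay at the bench. If EDTA waits for the robot, the milk will already have been spun and its casein compacted into a clot. I could program a brief dispense with theoretically enough chelator and still get only a quarter to a third of the signal, a delay approaching two cycles. Automation leaves that problem intact, since the same proteinase K step probably suffers from residual casein.

My worklist will begin with three manual steps.

1. Preload each tube with 3 mL of 0.5 M EDTA at pH 8.0 and 2 mL TE. Add 45 mL milk and invert.
2. Pellet at 13,000 × g for 20 minutes at 4 °C, then discard fat and supernatant down to 1 mL. Flag any clots.
3. Resuspend, spin for one minute at 16,000 × g, and transfer the pellet to the plate in 100 µL.

This order stays fixed throughout lactation, because switching could resemble a change in an udder's bacterial load. With little independent confirmation available, I will compare both orders on replicates of pooled milk while commissioning the robot.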